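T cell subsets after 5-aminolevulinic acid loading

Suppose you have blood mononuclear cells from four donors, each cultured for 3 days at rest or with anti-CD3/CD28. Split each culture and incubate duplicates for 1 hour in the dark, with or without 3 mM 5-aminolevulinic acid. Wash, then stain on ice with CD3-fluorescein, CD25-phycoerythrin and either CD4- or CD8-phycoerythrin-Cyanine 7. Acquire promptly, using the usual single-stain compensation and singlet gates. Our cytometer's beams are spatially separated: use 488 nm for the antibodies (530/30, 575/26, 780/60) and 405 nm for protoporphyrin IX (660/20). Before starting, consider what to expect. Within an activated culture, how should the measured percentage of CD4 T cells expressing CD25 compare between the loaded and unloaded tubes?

Cells convert 5-aminolevulinic acid into protoporphyrin IX, which absorbs strongly near 405 nm and emits mainly at 635 nm, with a weaker band near 705 nm. Activated T cells generally accumulate more than resting ones.

Could that fluorescence make loaded cells look positive for an antibody? It would have to be both excited at 488 nm and passed by the antibody filters. Excitation there is weak, and the separated beams keep the strong violet-excited signal out of those detectors. The CD3 and CD25 filters lie below the emission, while 780/60 catches only a faint tail, far too little to move a negative cell into the bright CD4 population.

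An hour of loading in the dark is also unlikely to alter CD25 expression built up over three days, or to kill cells selectively.

The percentage of CD4 T cells expressing CD25 should therefore be high and essentially the same in loaded and unloaded tubes, within duplicate variation. Loading will show up as increased signal in the violet 660/20 channel.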